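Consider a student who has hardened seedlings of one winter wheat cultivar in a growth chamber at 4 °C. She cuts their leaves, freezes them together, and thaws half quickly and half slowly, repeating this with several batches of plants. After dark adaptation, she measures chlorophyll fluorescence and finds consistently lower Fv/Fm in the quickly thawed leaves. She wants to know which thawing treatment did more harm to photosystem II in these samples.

Should the growth chamber worry us? Recall when it would. If you use freeze-thawed leaves to rank wheat lines for winter survival, you are asking a leaf to speak for a whole plant, and freshly hardened leaves do that poorly. For that job, you would collect undamaged field leaves in late winter, after weeks of natural frost. You would then check that trapping, electron transport and reaction-center density all fall as dissipation rises across the lines.

Now look at what our student is asking. Her question concerns photosystem II in the very leaves she measured. She is making no prediction about plant survival, so a weak link between leaf and plant cannot mislead her.

She should therefore proceed in the ordinary way. She calculates Fv/Fm = (Fm − Fo)/Fm for each leaf, averages by treatment within each batch, and compares the treatments with a paired test across batches. Consistently lower values after quick thawing mean that it harmed photosystem II more. Her chamber-grown seedlings serve that purpose perfectly well.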